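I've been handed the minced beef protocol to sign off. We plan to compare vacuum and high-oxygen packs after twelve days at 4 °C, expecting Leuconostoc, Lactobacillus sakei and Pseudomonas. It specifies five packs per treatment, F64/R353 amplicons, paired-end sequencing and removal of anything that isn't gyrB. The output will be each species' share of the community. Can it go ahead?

I pause at the removal, because nobody has asked what goes into the bin. Purification can take the wanted signal with it, and if some things are more prone to removal, the remainder misrepresents the sample. Spinning free label away from a small vesicle preparation can make a working carrier look inactive, probably because the vesicles are lost too.

My bin would contain parE, a paralogue that these primers amplify in Firmicutes. It accounts for 60–90% of Leuconostoc reads, about 30% for L. sakei and none for Pseudomonas. I'd cut Leuconostoc counts 2.5- to 10-fold and might name the wrong dominant organism.

So I'll sign once both genes are counted. I'll assign reads against a joint gyrB and parE reference, sum them within each species, and divide by the sample's total for both. Halving is tempting, but summing doesn't inflate these species, so I'll leave the sums intact. I'll add a mock community and treat the proportions as semiquantitative.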